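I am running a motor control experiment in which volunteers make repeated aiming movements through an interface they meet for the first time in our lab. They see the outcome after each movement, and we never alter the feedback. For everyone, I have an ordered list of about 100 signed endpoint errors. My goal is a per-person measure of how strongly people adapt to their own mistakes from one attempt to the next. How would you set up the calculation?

The most important decision is which trials you analyze. Your volunteers must first discover how the interface responds, and while they do, their errors tend to be large and in one direction. Those points dominate a regression over the full list and drag the rate down, potentially by something like half. The answer would partly reflect how poor each person's first guess was. A constant-rate state-space model does not automatically help, because the same large errors drive its fit.

Find each volunteer's steady state first, as follows.

1. Fit an intercept-only robust regression with bisquare weights to the final ten signed errors. The intercept is their robust mean.

2. Calculate the width of its 95% confidence interval as 2·t(0.975, n−1)·SE, where n is the number of trials and SE is the intercept's standard error.

3. Include the preceding trial and refit. Repeat until you have reached trial one.

4. Keep the window whose interval is narrowest. Stable trials tend to tighten the interval, while learning trials loosen it.

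5. Mark that window on a plot of the errors, and confirm that they are flat and near zero inside it. A window is selected even for someone who never settled, so be suspicious of very short ones.

6. Using only that window, robustly fit e[t+1] − e[t] = b0 + b1·e[t], with e[t] the error on trial t.

7. Report −b1, its confidence interval and the trial range.

8. Move the start several trials later and check that the rate changes little. This matters because the selection rule rests mainly on simulations.

9. Compare the rate with rates from shuffled copies of the windowed errors. Independent noise alone yields about one, so the number is an index and should not be read as the fraction corrected.

If you later add catch-trial perturbations, this procedure will not apply, because they restart learning. For those blocks, regress the next error on perturbation size, which gives a different quantity that cannot be compared with this rate.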